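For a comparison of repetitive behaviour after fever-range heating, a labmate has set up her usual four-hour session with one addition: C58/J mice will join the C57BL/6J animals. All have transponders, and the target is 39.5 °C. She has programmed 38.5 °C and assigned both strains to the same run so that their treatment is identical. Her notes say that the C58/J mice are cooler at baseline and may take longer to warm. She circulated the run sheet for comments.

This run would overheat the C58/J mice and should be split by strain. Despite their lower baseline, they go over 40 °C in a 38.5 °C chamber. At the target they sit about six degrees above the air, compared with one degree for C57BL/6J. Sharing a chamber would thus confound strain with severity of heating. Equal treatment here means equal body temperature, with both settings reported.

She can keep her program for C57BL/6J, but should first try two or three C58/J mice at 33.5 °C. That value comes from a single laboratory's young males, so her own traces must confirm it. She should take readings every five minutes, and at least every twenty after they steady. If they steady too low, she can nudge the chamber up 0.5–1 °C and wait again. She should lower it as the warmest mouse closes on 40 °C, and arrange with the vet to withdraw and cool animals at 40.5 °C or any sign of distress. The comparison can begin once each pilot mouse spends the session within half a degree of target.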